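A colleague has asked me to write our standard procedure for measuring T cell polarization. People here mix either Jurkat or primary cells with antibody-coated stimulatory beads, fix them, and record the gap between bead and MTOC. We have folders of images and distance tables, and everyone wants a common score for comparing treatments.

Before choosing a score, I need to ask what else makes that gap small. A cell that has enclosed its bead can hold it near the MTOC without having a surface synapse. Repeating the experiment would just repeat that error.

Jurkat cells can do this efficiently, so their default will be antibody-coated flat glass. We will require the MTOC to be central and at the stimulatory surface in both vertical sections of a stack.

Primary cells can enclose beads too, so I will require a check at every bead size. We will fix, apply a fluorescent secondary against the bead's antibody, and only then permeabilize. Unlabeled beads are internal. Everyone will record the engulfed or deeply wrapped fraction and score only verified external beads. For 4.5 µm beads at 15 minutes, the MTOC must be under 4 µm from the center. Frequent uptake means changing to glass, because heavy exclusion could select unusual cells.

I don't know how large the bias is, and engulfing cells may also polarize. Unchecked tables will be labeled "proximity, uptake not excluded."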